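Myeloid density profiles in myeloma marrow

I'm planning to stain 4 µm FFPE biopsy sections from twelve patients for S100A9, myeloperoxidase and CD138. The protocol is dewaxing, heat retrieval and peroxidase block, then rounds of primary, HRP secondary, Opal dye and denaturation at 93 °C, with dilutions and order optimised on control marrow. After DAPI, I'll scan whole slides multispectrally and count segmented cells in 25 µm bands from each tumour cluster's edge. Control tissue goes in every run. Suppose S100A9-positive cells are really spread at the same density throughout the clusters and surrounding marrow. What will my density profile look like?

Let's follow an S100A9 molecule in a myeloid cell inside a tumour cluster. Fixation crosslinks it in place, retrieval exposes it, and antibodies reach it through just 4 µm of tissue. Once tyramide is deposited, that signal is covalently attached and survives the 93 °C steps that strip the antibodies. If our molecule waits until a later round, it experiences the same heating as its counterparts outside the cluster, so any epitope loss is shared.

Could heavy CD138 staining around it block access? Tyramide can shield epitopes, but it lands very close to the enzyme, here on plasma cell membranes. Our molecule sits in another cell's cytoplasm, roughly 10 µm across and opened by sectioning. To create a false dip, masking would have to push that whole, strongly stained cell below threshold, and a shaded rim won't do that. Myeloperoxidase does share cells with S100A9, but we have optimised order and dilution, and that competition would be similar on both sides of the boundary.

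We should therefore see an essentially flat profile across the clusters and surrounding marrow. We need to express counts per tissue area in each band, and the small innermost bands will be noisier, but staining should create no systematic dip or peak at the edge.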